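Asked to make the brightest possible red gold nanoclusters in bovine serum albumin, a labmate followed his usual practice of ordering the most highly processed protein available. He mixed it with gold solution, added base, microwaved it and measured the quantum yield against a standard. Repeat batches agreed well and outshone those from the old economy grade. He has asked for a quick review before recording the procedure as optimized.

Read the label for purity and fat removal separately, and if it says ≥98% and defatted, add six moles of palmitic acid per mole of albumin. This comes to 23 µg per milligram of protein, delivered from a 15 mg/mL stock in ethanol either before the reaction or as soon as it ends. The yield should improve by something like a quarter.

He was right to leave the economy grade, because protein purity has the greatest influence. However, agreement between batches shows only that the procedure is repeatable. Highly processed albumin has often lost fatty acids that favor emission, perhaps by making the clusters' environment stiffer or less polar. Its readier unfolding brings little benefit, as hot alkali unfolds either form to a similar extent. Anyone wanting to skip the supplement should choose ≥98% protein that was never defatted.

The evidence covers a narrow range of conditions. Before signing off, he should treat portions of one new batch with zero, one, two and six equivalents, equalize their ethanol, and look for a rising yield when all are measured together.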